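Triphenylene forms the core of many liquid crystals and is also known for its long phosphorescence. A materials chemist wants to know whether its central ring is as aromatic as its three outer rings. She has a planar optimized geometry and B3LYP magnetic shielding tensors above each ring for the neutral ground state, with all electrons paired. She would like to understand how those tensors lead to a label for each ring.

Use the existing B3LYP tensors and assign each ring from NICS(1)zz = −σzz. The formula follows from the way electrons respond to a magnetic field.

An applied field B induces electronic currents, which create a secondary field at any nearby point. The shielding tensor is defined by B(induced) = −σB. Circulation around a ring is driven by the field perpendicular to it, so choose that direction as z. The ratio of induced to applied field along z is then −σzz.

An aromatic ring carries a current that opposes the applied field above its center, making this ratio negative. An antiaromatic ring reinforces the field there and makes it positive. Local currents in the σ bonds also contribute, especially in the molecular plane, so raising the probe by 1 Å gives a cleaner view of the π response.

The computed currents are only as reliable as the electronic description behind them. For the lowest triplets of small acenes, unrestricted B3LYP exaggerates the antiaromatic response, and one turns to full π-space CASSCF or a comparison with UHF. Her calculation concerns a closed-shell benzenoid ground state. That triplet bias does not apply, and ordinary B3LYP with gauge-including atomic orbitals is suitable.

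The working steps follow directly.

1. Check that the molecule lies in the xy plane, with each probe 1 Å above a ring center.
2. Read σzz at each probe and change its sign.
3. Label clearly negative rings aromatic, clearly positive rings antiaromatic, and those within a few ppm of zero nonaromatic. Benzene, at around −27 ppm, sets the scale.
4. Confirm that the three equivalent outer rings agree, and compare them with the central ring.
5. For a ring near zero, consult isotropic NICS(0) and NICS(1) as a routine check.

She can then report the values unadjusted as ground-state assignments.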